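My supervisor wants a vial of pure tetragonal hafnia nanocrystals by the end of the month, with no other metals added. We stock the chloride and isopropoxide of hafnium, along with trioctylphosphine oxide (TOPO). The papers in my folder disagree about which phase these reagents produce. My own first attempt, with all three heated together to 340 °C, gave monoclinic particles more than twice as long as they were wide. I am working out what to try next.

Those long particles probably got started while my flask was still climbing through 200–340 °C. Differences in heating speed might explain the conflicting papers, but no sufficiently fast ramp is established, so turning up the mantle would be a gamble. The dependable change is to withhold both precursors until the TOPO has reached 340–390 °C.

I will seal a dry mixture of 2 mmol of each in a transfer vessel inside the glovebox. Once 10 g of degassed TOPO is steady at 340 °C under argon, the whole charge goes in together, with strong stirring and argon flowing outward. I will work shielded in the hood because the fumes are corrosive and flammable. Two hours is my starting guess for the hold, followed by cooling to roughly 80 °C and an acetone wash.

Diffraction will test the phase, and low-dose TEM should show nearly round dots. Slightly exceeding the predicted 3.6 nm stability limit will not worry me. If I want them a little smaller, adding at 390 °C should still give tetragonal material.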